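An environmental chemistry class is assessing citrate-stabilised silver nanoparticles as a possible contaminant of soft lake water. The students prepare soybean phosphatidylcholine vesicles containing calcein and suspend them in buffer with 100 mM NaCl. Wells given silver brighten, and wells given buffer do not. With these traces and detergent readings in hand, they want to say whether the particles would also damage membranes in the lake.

A quick verdict that silver damages membranes would carry a saline result into water containing very little salt, although the leakage might depend on that salt.

**Question 1. Why is the unchanged buffer well insufficient?**

It tests salt without particles, and no well tests particles without salt. Citrate-stabilised gold illustrates the danger: it can make phosphocholine vesicles leak in 100 mM NaCl, yet binds and bends them with negligible release in low salt. The blank stays flat whether particles act alone or need salt's help.

**Question 2. What should the class do next?**

They should repeat the assay with a non-ionic osmolyte alongside the saline version.

1. Load one batch with 50 mM calcein in 3 mM citrate, and remove free dye by size exclusion into buffered sucrose.
2. Prepare NaCl and sucrose media with the same buffer and pH, each matched to the measured internal osmolarity.
3. Follow fluorescence in both, with and without silver, at one particle-to-lipid ratio. These four conditions provide the essential comparison.
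4. Repeat with neither osmolyte to see whether sucrose is protective, including a particle-free blank for osmotic leakage.
5. Lyse with Triton and convert each reading F to percentage release using 100 × (F − Fblank)/(FTriton − Fblank), with that medium's blank. Check whether silver quenches free calcein.
6. Examine binding and aggregation in each medium by electron microscopy, light scattering and the plasmon peak.

**Question 3. What may they conclude?**

Leakage found only in NaCl is salt-dependent and does not establish damage in soft water. Leakage in both media shows that added salt is not needed. Vesicles that stay sealed may still have bound particles, and neither outcome identifies a mechanism.

The known behaviour concerns gold with DOPC and POPC, so the class must discover whether silver and soybean lipid follow it. Silver can also dissolve and react with chloride. Real lake water and living cells need their own tests.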